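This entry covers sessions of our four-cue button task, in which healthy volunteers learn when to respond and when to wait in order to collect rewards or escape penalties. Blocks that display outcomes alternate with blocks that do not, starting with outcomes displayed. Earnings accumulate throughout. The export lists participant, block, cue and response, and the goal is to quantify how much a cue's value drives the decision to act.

Analysts commonly average over the whole session, which mixes blocks that may carry quite different Pavlovian biases. Expect more bias with outcomes withheld, perhaps by a third to a half. That size is poorly established, so estimate it afresh.

1. Score each participant's blocks individually as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win), using accuracies. This keeps the difference visible.
2. Fit accuracy ~ action × valence × block type × centered block number, because no-feedback blocks fall later. Code nogo, avoid and no-feedback +0.5, and their opposites −0.5. A positive action × valence × block type term means extra bias without feedback.
3. Include participant intercepts and, if estimable, that term's random slope, since omitting it can overstate precision.
4. Always tabulate all four conditions, overall accuracy and go minus nogo accuracy. Responding may decline mostly for penalty cues, increasing bias even as total performance improves.
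5. Repeat with trial-level logistic regression, because ceilings can distort percentages.
6. Report both reduced perceived control and caution as candidate causes, since the score cannot separate them.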